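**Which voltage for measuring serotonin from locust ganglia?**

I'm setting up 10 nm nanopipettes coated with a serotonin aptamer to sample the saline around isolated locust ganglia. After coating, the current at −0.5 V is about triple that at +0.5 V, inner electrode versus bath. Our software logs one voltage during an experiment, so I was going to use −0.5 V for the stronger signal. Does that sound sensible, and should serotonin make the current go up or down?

**Best answer**

Log at +0.5 V, and expect a rise if yours is the serotonin aptamer that expands on binding.

Expansion dilutes the DNA's fixed charge, weakening rectification. That raises your smaller current and reduces your larger one. The looser layer probably also lets ions move faster, raising both. The changes reinforce each other at positive bias but roughly cancel at negative bias, where a good sensor can look dead.

Before dissecting anything, run full sweeps on standards in your locust saline. Plot (I − I_blank)/I_blank at +0.5 V, expecting changes on the order of a tenth. Take your working range from that curve, because saturation can come well below the solution Kd.

Check that log10(|I(+V)|/|I(−V)|) becomes less negative with serotonin and that a scrambled-sequence pipette stays flat. If you're unsure that your aptamer expands, test it on a quartz crystal microbalance. A frequency rise would suggest contraction, and hence a falling current.

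This rests on limited evidence, and cancellation can vary with salt, so compare both polarities in those standards.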